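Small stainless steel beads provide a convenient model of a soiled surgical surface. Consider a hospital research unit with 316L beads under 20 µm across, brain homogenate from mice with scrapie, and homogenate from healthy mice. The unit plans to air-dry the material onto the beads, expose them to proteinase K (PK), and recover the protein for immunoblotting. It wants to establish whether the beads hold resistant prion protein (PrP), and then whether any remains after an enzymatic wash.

Judge resistance by comparing infected with uninfected beads. In suspension, PK trims disease-associated PrP from about 25–35 to 19–30 kDa. On steel, the protein can survive as weaker bands that have not moved. Demanding a shift, or blaming its absence on poor digestion, can make contaminated beads appear negative.

Work under prion containment as follows:

1. Coat separate beads with each homogenate, and dry and wash both sets identically.
2. Divide both bead sets and both free homogenates into portions with and without PK.
3. Begin with 25 µg/mL PK at 37°C for 30 minutes, shaking so that the beads stay suspended.
4. Add reducing sample buffer straight to each tube so that released fragments are kept. Heat for 10 minutes at 95°C.
5. Load supernatant from equal amounts of beads, handling it as infectious.
6. Probe for the PrP core and examine both size ranges.

Four conditions establish resistance. Both bead sets must show PrP without PK, with enough on the uninfected set for its loss to be meaningful. PK must clear the uninfected beads and uninfected homogenate. The infected homogenate must yield its shifted core. Finally, infected beads must retain PrP, whether or not it shifts. Some fading is expected, and no fixed ratio applies.

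The uninfected beads matter most, because their clearance shows that binding alone does not protect normal PrP. If they retain signal, titrate PK until it disappears.

To assess the wash, compare washed beads with water-treated and sodium hydroxide-treated beads, scoring unshifted survivors as contamination. Confirm seeding activity by placing beads directly in a real-time quaking-induced conversion assay. Use the highest load at which uninfected controls stay negative, trying about 750 µg per well first. Only a bioassay can establish loss of infectivity.

Support for the unshifted pattern is qualitative and confined to one strain, antibody, surface and digestion condition. Other systems may show a shift, so characterize your own. An N-terminal antibody can test whether the surviving protein is really full-length.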